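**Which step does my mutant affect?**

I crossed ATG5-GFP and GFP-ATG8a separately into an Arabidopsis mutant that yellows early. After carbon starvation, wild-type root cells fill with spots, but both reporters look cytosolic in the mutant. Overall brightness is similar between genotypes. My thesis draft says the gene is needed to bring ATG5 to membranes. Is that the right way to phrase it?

For now, write "the mutation prevents detectable puncta." Protein bound to many very small membranes can look cytosolic, so your images could place the defect too early.

To name the step, fractionate fed and starved roots of both genotypes under your imaging conditions. Grind them in cold, detergent-free sucrose buffer, clear twice (1,600 × g, 15 minutes), keep an input sample, and collect membranes (137,000 × g, 20 minutes). Probe input, supernatant and pellet for ATG12–ATG5, ATG18, the membrane marker PIP2;7 and soluble UGPase. Compare each pellet's target/PIP2;7 ratio with wild type. Also measure ATG8–PE early in starvation on a 13% gel containing 6 M urea, using an atg5 null to identify the band.

Lower pellet ratios with unchanged inputs support faulty recruitment or retention. Steady or higher ratios with less ATG8–PE suggest a block after binding, at or before lipidation. If neither drops, suspect assembly, since Arabidopsis can lipidate ATG8 without normal initiation. Aggregates also sediment, so confirm that any retained protein floats with membranes.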